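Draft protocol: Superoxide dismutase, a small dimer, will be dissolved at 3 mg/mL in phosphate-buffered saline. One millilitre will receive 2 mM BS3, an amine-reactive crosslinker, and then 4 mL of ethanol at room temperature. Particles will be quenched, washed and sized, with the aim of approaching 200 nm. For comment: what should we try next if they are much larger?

As drafted, the protein condenses with a two-ended reagent already active around it. Such reagents can act as a ratchet, letting pieces join while preventing them from leaving.

BS3 could be doing this as the ethanol goes in, so adding more to halt growth might enlarge the particles and waste enzyme. Its cleavable relative DTSSP increases the diameter of a small tetramer's particles with dose when present during desolvation, probably by bridging. The smallest result from crosslinking only after redispersion. Whether your pair behaves alike is unknown, so test it as follows.

1. Omit BS3 and add the ethanol at 1 mL/min, stirring at 600 rpm.
2. Spin at 15,000 × g for 15 minutes and sonicate into 1 mL of amine-free buffer.
3. Add BS3, starting at 5 mM for one hour at 4 °C, then quench with 30 mM Tris.
4. Wash and compare size and recovery with the draft method, in replicate.
5. Adopt late fixation if it gives smaller particles. If the cores dissolve, find the least early BS3 that preserves them.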